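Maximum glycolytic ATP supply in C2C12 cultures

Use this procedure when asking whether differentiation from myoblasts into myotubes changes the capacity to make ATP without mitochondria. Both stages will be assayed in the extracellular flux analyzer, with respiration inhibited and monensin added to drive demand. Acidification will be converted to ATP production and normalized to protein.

1. For each stage, assign 10 mM glucose wells, wells with only 2 mM glutamine, and cell-free blanks. Standard corrections can leave sugar-free MCF7 cells with about one sixth of their apparent glucose capacity, so C2C12 cultures need checking too.
2. Starve everything for 25 minutes. Add fuel, then 1 µM rotenone with 1 µM myxothiazol, then 100 µM monensin. Identical handling makes the wells comparable.
3. Judge the glutamine wells after monensin, because a clean baseline does not rule out a later signal. If they match blanks while cells stay attached and glucose wells respond, calculate normally.
4. If they clearly exceed blanks, record that floor. List each stage's capacity and derived indices with and without its own floor, to see whether the difference between stages survives. Keep both versions, since subtraction is not a proven correction.
5. If the conclusion changes, measure lactate and proton release over the same post-drug period in both fuels, since acid alone does not identify its source. Accept values near one lactate per proton, and remove any clear acid surplus from the affected wells.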